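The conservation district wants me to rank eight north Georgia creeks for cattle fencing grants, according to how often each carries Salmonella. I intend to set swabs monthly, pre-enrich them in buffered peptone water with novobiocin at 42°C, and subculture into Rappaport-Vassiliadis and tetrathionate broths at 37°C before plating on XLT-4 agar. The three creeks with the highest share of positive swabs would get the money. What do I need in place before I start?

My ranking depends on what I call a negative. For southeastern US creek swabs under these conditions, both broths miss some Salmonella, and the shortfall can be one positive in five or worse. That could reorder closely placed creeks.

So I will save every pre-enrichment, trying the refrigerator first since the best storage hasn't been settled. Whenever both broths are negative, I will streak the saved culture directly onto XLT-4 and incubate it at 37°C for 24–48 hours, under biosafety level 2 practices. I will purify suspects, confirm them with Salmonella antiserum, and send doubtful ones for PCR. Any confirmed isolate makes its swab positive, with the route noted. Every creek gets the same routes every month.

The district manager might ask, "Do we know why broths meant for Salmonella would lose it?"

The cause is unresolved. Cells stressed by life in water may not tolerate the broths, or competitors may outgrow them at 37°C, which is cool for Rappaport-Vassiliadis. The direct plate recovers missed positives either way, so I will rank the creeks on the combined results.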